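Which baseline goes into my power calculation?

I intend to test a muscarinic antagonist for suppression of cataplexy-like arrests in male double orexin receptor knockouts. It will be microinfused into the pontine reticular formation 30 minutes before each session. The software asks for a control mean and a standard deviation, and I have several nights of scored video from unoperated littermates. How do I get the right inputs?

Get them from implanted mice given vehicle. Cannulating the pons and infusing vehicle shortly before recording can leave almost no arrests, so the littermate videos could greatly overstate your power.

Select four to six mice with consistent arrests. Record two sessions preoperatively, two after recovery without infusion, and two after vehicle on your intended schedule. Enter the vehicle mean, and use the standard deviation of differences between vehicle nights as a rough starting value for a paired design. If that mean stays near zero, switch delivery routes before testing for suppression.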